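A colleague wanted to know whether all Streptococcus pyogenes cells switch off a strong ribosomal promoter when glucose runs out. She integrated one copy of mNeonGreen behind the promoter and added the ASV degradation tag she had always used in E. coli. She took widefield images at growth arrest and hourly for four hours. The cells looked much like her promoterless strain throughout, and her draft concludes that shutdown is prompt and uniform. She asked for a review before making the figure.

Dark images like these can arise whether or not the promoter shuts down. An ssrA tag removes reporter during growth too, and in S. pyogenes ASV leaves single-copy mNeonGreen almost invisible by widefield. Her cells probably had little signal to lose, which an image of growing cells would reveal.

She should rebuild with the species' own full ssrA tag, changing its last three residues to LDD. Although often treated as a stable control, LDD keeps these cells visible and loses about half its signal within three hours of a translation block.

First she should confirm that growing cells clearly outshine a promoterless control at the same integration site. The decay estimate rests on bulk measurements in one strain, so she should then check it with 100 µg/mL spectinomycin, if her strain is susceptible, alongside a water control. Using background-subtracted fluorescence, k = −ln(F(t)/F(0))/t and half-life = ln(2)/k.

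Finally, she should repeat the block at arrest. Untreated cells that fade like blocked cells support shutdown, and they should dim without going dark.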